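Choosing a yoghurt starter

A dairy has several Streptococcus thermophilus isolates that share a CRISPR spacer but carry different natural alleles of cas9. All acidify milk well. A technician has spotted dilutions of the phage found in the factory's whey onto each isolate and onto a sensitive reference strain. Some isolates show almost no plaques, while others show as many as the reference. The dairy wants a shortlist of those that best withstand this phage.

The choice of assay follows from the claim to be made. Plaque counts are a poor basis for declaring a Cas variant inactive, since a weakened system can give no visible protection, presumably because repeated rounds of infection overwhelm it. Separating residual interference from none calls for transforming cells that already express the system with target, escape-mutant and empty plasmids.

The dairy, however, is asking about phage protection itself. An allele that hinders a plasmid but lets the phage multiply freely is of no use for this purpose, so the plaque assay is the appropriate test.

Calculate each titre as plaques divided by the product of the volume spotted and the dilution, expressed as a fraction. Divide by the titre on the sensitive reference to obtain the efficiency of plaquing. Repeat with at least three independent cultures, and give a detection limit wherever no plaques appear. Shortlist the isolates with consistently low values. Describe the others as unprotected against this phage, which is all that the decision requires.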